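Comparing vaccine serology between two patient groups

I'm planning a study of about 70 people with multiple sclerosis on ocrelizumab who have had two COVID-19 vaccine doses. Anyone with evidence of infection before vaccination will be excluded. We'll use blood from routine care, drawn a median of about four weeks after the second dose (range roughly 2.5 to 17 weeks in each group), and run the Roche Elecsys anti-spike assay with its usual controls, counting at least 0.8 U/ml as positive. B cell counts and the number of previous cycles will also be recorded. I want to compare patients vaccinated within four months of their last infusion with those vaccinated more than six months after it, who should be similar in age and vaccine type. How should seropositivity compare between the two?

I'm starting from what the Elecsys detects, which is antibody binding the spike receptor-binding domain. Ocrelizumab itself won't give that signal, and with prior infection excluded, positives should mostly reflect vaccination. Making those antibodies requires B cells, which are nearly absent from blood within four months of an infusion and begin returning in some patients after six.

Could sampling time produce the difference instead? An early draw might miss a slow responder, and a late one might miss a weak response that has waned. But I'd need many patients to cross 0.8 U/ml, mainly in one group. The groups share the same sampling range, the median is near the expected peak, and that low cutoff is fairly tolerant of waning. I'd expect only a few borderline calls to change, so if infusion timing were irrelevant, the rates should look similar.

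I therefore expect clearly higher seropositivity in those vaccinated more than six months after infusion, as a rough estimate half to three quarters, against a quarter to two fifths within four months. Some will remain negative because repopulation is often slow. I'd expect positivity to track B cell counts, and I'd use the recorded cycles to check that treatment duration doesn't explain the gap.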